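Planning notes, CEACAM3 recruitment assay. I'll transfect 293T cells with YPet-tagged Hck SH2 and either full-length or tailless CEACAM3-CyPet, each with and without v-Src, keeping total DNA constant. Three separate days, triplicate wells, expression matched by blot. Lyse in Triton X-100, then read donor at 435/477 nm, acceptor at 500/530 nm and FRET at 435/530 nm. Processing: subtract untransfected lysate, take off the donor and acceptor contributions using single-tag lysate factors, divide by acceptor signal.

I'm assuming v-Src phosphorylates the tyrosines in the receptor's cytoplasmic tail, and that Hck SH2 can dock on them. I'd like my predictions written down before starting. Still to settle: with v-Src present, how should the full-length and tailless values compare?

The 435/530 nm reading contains lysate background, donor emission spilling into the yellow channel, directly excited YPet and true sensitised emission. The untransfected and single-tag lysates remove the first three. What remains requires CyPet and YPet to be within about 10 nm, and dividing by acceptor signal gives an index of how much of the probe is bound to receptor.

Could leftover cross-talk or nonspecific sticking produce a difference by itself? Both receptors carry the same fluorophore, meet the same probe and are expressed at matched levels, so an error in the correction factors should shift both values about equally. Any weak affinity between the tags is also shared, and dilution into lysate makes chance encounters negligible. These effects may lift the baseline above zero, but they would not create a rise that needs both the tail and v-Src. The four planned conditions already cover this.

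My prediction is that, with v-Src, full-length CEACAM3 will give clearly higher normalised FRET than tailless CEACAM3. The phosphorylated tail provides docking sites for Hck SH2, whereas the tailless receptor has none and should stay at baseline with or without the kinase. Full-length receptor without v-Src should be near baseline too, perhaps slightly higher because of endogenous kinases.

I will average the triplicate wells and compare conditions across the three days. That pattern will be read as recruitment of Hck SH2 to the phosphorylated tail.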